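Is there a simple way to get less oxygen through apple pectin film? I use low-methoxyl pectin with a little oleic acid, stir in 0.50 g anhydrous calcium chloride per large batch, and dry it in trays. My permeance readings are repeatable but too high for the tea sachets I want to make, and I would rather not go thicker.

Try 0.84 g anhydrous calcium propionate instead, which provides equal calcium. Chloride acidifies the mix to roughly pectin's pKa of 3.5, so only half the carboxyl groups carry the charge needed for calcium bridging. Propionate brings the pH near 4.8 and tends to cut oxygen permeance, probably by allowing more crosslinks. Expect less benefit if you already buffer near pH 5. Findings vary among labs, so test replicates of both recipes at your storage humidity, multiplying permeance by thickness before comparing them.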